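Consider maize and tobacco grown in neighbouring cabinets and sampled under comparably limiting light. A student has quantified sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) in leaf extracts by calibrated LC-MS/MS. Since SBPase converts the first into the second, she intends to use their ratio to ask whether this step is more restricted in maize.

A measured amount T arises as A + U, where A is cycling metabolite and U is either a separate pool or an analytically identical signal from another compound. Calibration makes T accurate, but the question concerns A.

Feeding ¹³CO₂ under growth conditions, with samples taken over an hour, distinguishes them. Assume A turns over completely while U gains no label. At the plateau almost every active molecule contains some ¹³C, so the unlabelled fraction, corrected for natural abundance, is m₀ ≈ U/T. Hence f = A/T ≈ 1 − m₀, and

active ratio = (SBP × f_SBP)/(S7P × f_S7P).

The raw ratio is therefore too high by f_S7P/f_SBP. Expect a factor near one in tobacco but possibly around six in maize, which could create the entire species difference. Measure f in the actual plants, since its constancy is untested.

The two-pool assumption also needs checking. Enrichment is E = Σ(i × mᵢ)/7, where mᵢ is the fraction with i labelled carbons. If A reaches the enrichment E_ref of well-labelled intermediates, then E/E_ref should approximate f.

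Without labelling, A remains unknown, and only conclusions that also hold without SBP are secure.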